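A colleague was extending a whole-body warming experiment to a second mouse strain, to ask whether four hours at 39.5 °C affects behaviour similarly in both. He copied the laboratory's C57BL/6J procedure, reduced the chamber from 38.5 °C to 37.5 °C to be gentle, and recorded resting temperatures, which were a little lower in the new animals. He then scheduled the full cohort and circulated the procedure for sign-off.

Borrowing a working setting and taking off a degree is the customary approach, but that margin is far too small. A warmed mouse settles some distance above the air temperature, and the distance can differ severalfold between strains. C57BL/6J needs a chamber near 38.5 °C to hold 39.5 °C, whereas C58/J needs about 33.5 °C and passes 40 °C at the higher setting. C58/J is also the cooler strain at rest, so his baseline readings cannot justify the plan. He risks harming the animals and mistaking unequal heating for a behavioural difference.

The essential revision is to start several degrees lower and work upward. He should agree these precautionary steps with the veterinarian.

1. Implant transponders in two or three pilot mice at least three days beforehand.
2. Begin near 33.5 °C, with humidity around 30%. Give 0.5 ml of saline at zero, two and four hours, as the unheated controls will also receive.
3. Read each mouse every five minutes until stable, and at least every twenty minutes afterwards.
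4. Increase the setting by 0.5–1 °C only when body temperature has flattened below target. Decrease it as the hottest mouse nears 40 °C. Remove and cool any animal that reaches 40.5 °C or appears distressed.
5. Accept the setting when every individual stays within 39–40 °C through the session.
6. Cool through 32 °C, 28 °C, 23 °C and room temperature, for twenty minutes each, to avoid rebound hypothermia. Test behaviour after baseline temperature returns and the burst of grooming ends.

The main experiment should match strains on body temperature and report both chamber settings. The quoted settings rest on limited evidence from young adult males measured under the skin, so his own pilot traces must decide the final value.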